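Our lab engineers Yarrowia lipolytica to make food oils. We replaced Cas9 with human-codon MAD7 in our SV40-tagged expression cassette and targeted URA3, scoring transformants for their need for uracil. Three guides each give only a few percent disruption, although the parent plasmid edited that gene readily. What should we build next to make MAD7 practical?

Those mutants appear only after MAD7 enters the nucleus, and a localization signal adequate for Cas9 may fall short. In Komagataella phaffii, replacing SV40 with the native Set7 signal can help roughly tenfold, but that preference may not transfer to Yarrowia.

Cross SV40 and a few native signals, each placed singly at the C terminus, with several MAD7 coding sequences. Hold guide and promoter constant, score 40–70 random transformants per combination, and record yields. Avoid relying on host codon optimization alone, which can backfire. Verify your best pairing at another locus.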